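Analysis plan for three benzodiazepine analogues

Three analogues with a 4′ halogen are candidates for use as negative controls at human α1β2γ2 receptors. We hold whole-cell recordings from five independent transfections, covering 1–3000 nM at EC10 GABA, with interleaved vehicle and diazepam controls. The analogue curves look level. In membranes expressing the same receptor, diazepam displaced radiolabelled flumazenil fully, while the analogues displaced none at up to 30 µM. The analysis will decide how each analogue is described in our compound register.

A hasty entry of "inactive" would be wrong for a compound that potentiated through the classical benzodiazepine site while inhibiting through another. The two actions can cancel, especially in 4′-halogenated analogues, and exposing them takes a full curve in flumazenil. That explanation requires the compound to occupy the classical site. These analogues leave flumazenil binding untouched at ten times the highest recording concentration, on the same receptor subtype, so they have no such occupancy to block. The standard analysis will therefore proceed without further recordings.

1. At each concentration, we will divide the current with GABA plus analogue by the current with GABA alone.
2. We will correct this ratio against time-matched vehicle controls to allow for rundown.
3. We will confirm that diazepam potentiated in each transfection.
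4. We will plot means and 95% confidence intervals, treating transfections as the independent replicates.

Analogues whose ratios remain tightly around 1 will be registered as showing no detectable modulation of α1β2γ2 receptors at 1–3000 nM under these conditions.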